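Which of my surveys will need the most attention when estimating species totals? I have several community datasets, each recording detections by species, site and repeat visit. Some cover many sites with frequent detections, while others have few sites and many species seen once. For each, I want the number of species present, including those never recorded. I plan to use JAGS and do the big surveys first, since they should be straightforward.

Both kinds need attention, but the big ones are likelier to fail convergence checks.

I assume you will pad each dataset with all-zero species, fit a community occupancy model with a Beta(0.001, 1) inclusion prior, and count included species to obtain N. Sort the datasets using pilot fits. For S sites and J visits, average the miss probability, [1 − ψ(1 − (1 − p)^J)]^S, across the community's occupancy ψ and detectability p.

Where hardly anything was missed, inclusion indicators can change so rarely that R-hat for N passes 1.5 or is infinite, even in very long runs. One untested explanation is that switching requires a species to occupy no sampled site, which is improbable with many sites and high occupancy. Disperse the initial indicators and watch each chain's N to see whether yours stick. Check hyperparameters separately, and report sticking that persists.

Where over roughly 15–20% were missed, chains generally mix, yet estimates are wide and often inflated. Treat those as hints of unseen species, however good R-hat looks. Other samplers or priors may change this pattern.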